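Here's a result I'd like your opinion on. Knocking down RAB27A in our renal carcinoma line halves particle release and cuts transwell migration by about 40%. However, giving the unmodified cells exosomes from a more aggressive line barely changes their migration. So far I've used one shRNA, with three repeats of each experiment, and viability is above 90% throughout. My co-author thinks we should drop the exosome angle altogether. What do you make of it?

I'd keep the exosome angle for one more round. Unmodified cells may already have all the vesicles and growth factors they need, so adding more vesicles doesn't test whether they're required. However, RAB27A also controls soluble protein secretion, and one hairpin leaves off-target effects open.

- Start by giving knockdown cells EVs from the parental line, purified by size exclusion. Try one, three and ten times the amount control cells release, alongside EV-depleted conditioned medium.
- Give matched doses of the aggressive line's EVs to both knockdown and control cells, since lowering their own supply may unmask a response. Equal rescue by parental EVs would suggest the aggressive line's aren't special.
- In parallel, confirm the phenotype with a second shRNA or shRNA-resistant RAB27A.

Even partial rescue by EVs supports your idea, whereas rescue by depleted medium alone points to soluble factors. If neither rescues, or a second hairpin reduces release equally without slowing migration, I'd side with your co-author.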